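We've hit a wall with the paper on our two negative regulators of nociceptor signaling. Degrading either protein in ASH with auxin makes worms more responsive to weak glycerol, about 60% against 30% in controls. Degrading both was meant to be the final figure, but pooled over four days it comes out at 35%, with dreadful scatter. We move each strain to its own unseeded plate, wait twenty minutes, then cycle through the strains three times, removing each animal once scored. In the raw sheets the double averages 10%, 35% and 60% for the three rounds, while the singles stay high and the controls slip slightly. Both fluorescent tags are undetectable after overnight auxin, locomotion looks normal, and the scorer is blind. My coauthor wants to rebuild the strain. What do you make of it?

I wouldn't rebuild yet. The double climbs from 10% to 60% across rounds, so much of your scatter is a time trend, and the pooled 35% hides it. Scored animals are removed, which excludes repeated stimulation, and the missing tags suggest degradation worked. Something is changing while they wait.

1. Time off food is my best bet. Too much signaling in ASH can reduce its synaptic output. Fasting probably dampens signaling until the remaining excess enhances avoidance, which should take longer with both regulators gone. That fits RGS mutants with quinine, but needs testing for your proteins and glycerol.
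2. Recovery from transfer is the main alternative. With both brakes gone, picking could drive ASH or its circuit into prolonged adaptation that slowly wears off.
3. Protein recovery is possible if the assay plates lack auxin. Partial return of one protein would make the double resemble a single, at 60%. Recovery usually takes hours, but include auxin at your usual concentration and check the tags at the final time point.

Test controls, both singles and the double at 10, 30, 45 and 60 minutes off food, and longer if the double is still rising. Use staggered starts and about 30 fresh animals per condition on each of three days, comparing with controls at the same time point. Include buffer and strong glycerol, which reveals early response failure.

To separate the first two causes, give extra doubles the full 60, but pick them onto another unseeded plate 10 minutes before testing. If they match the undisturbed 60 minute group, time off food matters. If they drop toward 10%, handling resets the clock. Confirm a feeding effect by testing on a thin lawn, or a handling effect with gentler liquid transfer.

First, check that the rise appears within each of your four days, then fit a logistic model with genotype, round, their interaction and day. Include the double without auxin next time. If it shows the same climb, suspect the tags or background, and outcrossing or rebuilding becomes worthwhile.

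If the trend holds, make the time course your final figure. Compare whole curves before claiming suppression or additivity, since the singles may make the same climb before your first round.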